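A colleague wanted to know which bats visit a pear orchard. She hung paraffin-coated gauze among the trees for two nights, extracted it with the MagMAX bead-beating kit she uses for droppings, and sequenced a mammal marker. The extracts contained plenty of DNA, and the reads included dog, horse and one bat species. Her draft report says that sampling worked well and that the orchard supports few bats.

That conclusion is premature, because this workflow can miss much of the wildlife while still detecting domestic animals. A tackier surface need not deliver more usable DNA, and total yield does not track richness. She should repeat with more than twelve dry sterile cotton gauzes, each extracted whole using DNeasy Blood & Tissue without bead beating. That could roughly double the taxa, but changing the gauze alone may gain little. Support for this is still slim, so she should hang equal-sized paraffin pieces alongside. Even then, undetected bats may be present.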